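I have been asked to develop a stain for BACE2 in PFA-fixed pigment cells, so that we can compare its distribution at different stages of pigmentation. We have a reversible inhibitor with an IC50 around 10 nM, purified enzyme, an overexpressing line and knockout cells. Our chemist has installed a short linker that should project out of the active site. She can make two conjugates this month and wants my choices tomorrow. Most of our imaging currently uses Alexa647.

First I must choose the dyes for their chance of preserving binding, so I will ask for Alexa488, with Alexa568 second. Anything as big as the inhibitor itself belongs to the ligand, however exposed the linker is. On a BACE1 inhibitor, these sulfonated rhodamines can give about a hundred times the potency of the cyanine Alexa647. Following our imaging habits could leave me with clean, empty pictures.

That is thin support for a different enzyme and inhibitor, and being a rhodamine is no guarantee. My second step is therefore to run both purified conjugates and the parent in a single BACE2 inhibition assay. Wells with probe alone will show whether dye emission is leaking into the readout.

Third, I want separate evidence of binding. I will add enzyme to each probe and look for a slow component by fluorescence correlation spectroscopy, without expecting the two methods to give matching affinities.

Fourth, I will work out the occupied fraction, c/(c + Kd), for free probe concentration c. At 150 nM, a Kd of 10 nM would give 94%, whereas 1 µM would give 13%, with further losses during rinses. Substituting IC50 makes this approximate.

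Fifth comes staining the pigment cells, fixed exactly as they will be for the project. Live overexpressers are too forgiving, since a weak probe can label them and fail after PFA. I will permeabilize with saponin because these conjugates cannot cross membranes, apply 100 to 300 nM for 15 minutes at room temperature and pH 7.4, and adjust for contrast. Alexa568 may show more nonspecific background.

Sixth, I will treat unfixed cells alongside them. If those alone stain, I will try adding probe before the fixative.

Finally, the pattern has to disappear in the knockout and after preincubation with about 2 µM unlabeled inhibitor. Only then will I compare pigmentation stages.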